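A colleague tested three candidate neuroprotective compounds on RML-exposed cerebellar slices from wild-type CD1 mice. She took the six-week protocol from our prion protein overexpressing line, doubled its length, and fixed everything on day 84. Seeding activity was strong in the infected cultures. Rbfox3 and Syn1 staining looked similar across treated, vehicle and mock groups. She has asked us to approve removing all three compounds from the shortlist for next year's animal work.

Keep all three on the shortlist, because their ability to protect has not been tested. The infected vehicle group matched the mocks, so even a perfect drug would have had no damage to prevent.

That is expected at twelve weeks. With normal prion protein expression, RML progresses in slices at roughly its pace in mice. Load plateaus at about eleven weeks, whereas neuronal and synaptic loss becomes detectable at about twenty. Strong seeding activity therefore confirms only infection.

She should repeat the work with day 168 as the primary endpoint and day 140 as the other heavily replicated harvest. Good slices survive that long. Three weekly 1 mL changes will require 72 mL of dosed medium per insert, plus overage, and she should prepare a backup batch.

Before ranking compounds, she must show that infected vehicle slices have less stained area than age-matched mocks. Gliosis is no substitute, since culturing itself may activate glia. The onset estimate is thinly supported, so small monthly harvests are worthwhile, but only earlier loss in her own controls would justify a shorter run.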